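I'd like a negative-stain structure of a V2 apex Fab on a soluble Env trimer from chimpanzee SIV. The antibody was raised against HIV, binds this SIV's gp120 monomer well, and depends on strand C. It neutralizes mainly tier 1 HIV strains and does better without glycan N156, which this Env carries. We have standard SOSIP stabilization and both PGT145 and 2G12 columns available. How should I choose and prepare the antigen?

Most people would question cross-reactivity, but your gp120 binding answers that.

I'd think about the move from a free subunit to an assembly, where partners can cover a perfectly good site. In sensor-chip assays, a protein can seem inert as a dimer and bind once split, probably because the site lay between its halves.

Your closed trimer could similarly exclude Fab, leaving it on stray protomers and making it look like a trimer-destroying antibody. In HIV, such Fabs probably need the occluded-open form, which exposes more V2 without dissociating, and improved neutralization without N156 is the hint. For SIV, that's an extrapolation from thin evidence.

To settle it, make the stabilized trimer with and without the equivalent of N156Q, preserving N160. Losing N156 sometimes impairs PGT145 binding and raises the share of non-native particles, so test binding before choosing that column. Use 2G12 as a fallback only if your Env binds it. After size exclusion, confirm intact trimers by EM, then add Fab to both and compare the bound classes.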